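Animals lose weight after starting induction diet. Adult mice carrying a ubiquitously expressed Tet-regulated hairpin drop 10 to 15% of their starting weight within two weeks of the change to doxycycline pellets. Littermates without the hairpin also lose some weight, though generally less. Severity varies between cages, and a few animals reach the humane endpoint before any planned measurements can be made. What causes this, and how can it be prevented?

Because littermates also lose weight, the main cause is probably reduced food intake. Doxycycline is bitter, and the pellets often differ from the usual chow in hardness and composition. Differences in food access, sex and competition could explain the cage variation. The extra loss in hairpin mice suggests an added effect of knockdown, often in the intestine, where induction is strong. Less often, the hairpin itself is toxic.

To separate these, weigh mice and food daily in a small pilot. Aversion causes an immediate fall in intake, usually with recovery during the second week. Loss that starts later or continues despite normal eating points to the hairpin. Pair-fed controls will show whether intake explains the difference. Include mice expressing rtTA and a neutral hairpin, such as one against Renilla luciferase, and examine gut, liver and marrow from any animal reaching its endpoint. Check the water supply in the worst cages too.

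To prevent aversion, feed the matching drug-free diet for one to two weeks, then change to a sweetened or flavored doxycycline formulation. Put freshly moistened pellets on the cage floor daily and provide hydration gel. Avoid offering plain chow alongside, since mice will choose it and induction will become uneven. If the diet is the usual 625 mg/kg, try 200 mg/kg and verify knockdown in the tissue of interest. Mix genotypes within cages. Doxycycline at 0.5 to 2 mg/ml in water with 2 to 5% sucrose is an alternative, but watch for dehydration.

If hairpin mice still decline, test a second hairpin. The same result suggests that the gene is needed for adult maintenance, in which case use shorter or intermittent induction, earlier measurements, or tissue-restricted rtTA. If only the original causes illness at comparable knockdown, replace it.

Agree on an intervention point with the veterinary staff beforehand, such as extra support at 10% loss. Knockdown takes days to reverse, so withdrawing doxycycline near the humane endpoint comes too late.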